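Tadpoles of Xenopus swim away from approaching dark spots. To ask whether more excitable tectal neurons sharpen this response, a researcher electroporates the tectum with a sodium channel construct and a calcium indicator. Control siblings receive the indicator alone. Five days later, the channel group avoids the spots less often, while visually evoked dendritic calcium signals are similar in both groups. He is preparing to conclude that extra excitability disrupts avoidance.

He should first count spikes against injected current on day five, when behaviour was tested.

**1. How should he make that measurement?**

He should patch about ten labelled somata per group in vivo, hold them near −60 mV, and apply one-second steps that increase until controls fire consistently. Only quick, narrow events count as spikes, with slow plateaus scored apart. Comparing input resistance helps to exclude leaky recordings, and voltage clamp confirms that the channel works.

**2. Why do the dendritic signals leave the issue open?**

Over several days of expression, dendritic calcium can regain its usual size in neurons that barely fire, probably through slow depolarisation and local compensation. The evidence concerns one channel in one class of fly neuron, so his own recordings must decide for tadpoles. His fallback is to average somatic ΔF/F across all labelled cells without thresholding.

**3. Which outcome would overturn his conclusion?**

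Fewer spikes per step would show that he had suppressed the neurons. He would then need to find and validate another way of exciting them.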